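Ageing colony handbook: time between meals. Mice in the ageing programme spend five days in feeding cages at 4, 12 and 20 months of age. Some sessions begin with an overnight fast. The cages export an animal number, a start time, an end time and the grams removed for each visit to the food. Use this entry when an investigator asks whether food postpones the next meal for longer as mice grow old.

Each export traces a cycle in which a mouse eats, partly empties its gut and eats again. After the first meal, portion size says little about how full the mouse is. Dividing the following pause by that portion inflates scores for small meals and mixes baseline waiting with the effect of food.

1. Reconstruct fullness bout by bout, because earlier food still counts. Begin at zero after a fast or long pause. Calculate before = max(0, √(previous after) − k × gap/2)², then after = before + grams. The gap runs from when eating last stopped.

2. Hold the emptying constant k equal across ages, so that all mice share a scale. Use k = 2√x₀/T if x₀ grams clear in time T. Failing that, select the value that best predicts held-out intervals in young mice. Repeat at 0.5k and 1.5k to expose conclusions that depend on this choice.

3. Pair every complete intermeal interval with its starting fullness. Keeping only first meals wastes data, and they are atypical after fasting.

4. Analyse light and dark, and fasted and fed, separately, since these differences can exceed the one you seek. Let fullness run on across lighting changes.

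5. Fit `interval ~ fullness * age + (1 | mouse)`, adding random slopes where estimable, because each mouse supplies limited data. Report the intercept as baseline waiting and the slope as delay per gram, and compare predicted intervals at matched fullness.

6. Plot a moving average over the fit and compare errors against interval-per-gram predictions, because evidence in mice is exploratory. Expect broad scatter and weaker dependence in darkness.

7. Model whether each bout ends a meal by logistic regression on fullness, since stopping can change while intervals do not.

8. Measure emptying independently before claiming that old mice are more sensitive to fullness. Slower emptying can look the same.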